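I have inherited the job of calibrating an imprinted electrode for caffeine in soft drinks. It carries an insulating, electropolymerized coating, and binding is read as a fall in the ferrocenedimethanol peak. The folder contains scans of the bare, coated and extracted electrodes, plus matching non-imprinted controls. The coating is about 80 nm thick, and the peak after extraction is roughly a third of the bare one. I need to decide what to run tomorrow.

Do I need another probe? That worry arises when extraction leaves a very thin film so open that ferrocenedimethanol reacts almost freely. Filling the cavities then changes little, and ferricyanide, which an anionic film still holds back, is the better starting point. But my extracted coating removes about two thirds of the current, so it plainly still limits the reaction.

I will keep ferrocenedimethanol. Tomorrow I will read each fresh film before incubation (I₀) and afterwards (I), then plot (I₀ − I)/I₀ against log caffeine concentration alongside the controls.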